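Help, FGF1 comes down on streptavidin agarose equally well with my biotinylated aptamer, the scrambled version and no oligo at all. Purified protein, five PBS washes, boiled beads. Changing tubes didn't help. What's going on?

The no-oligo result means this signal is independent of your aptamer. Most likely FGF1 is sticking to the resin, since it can bind strongly to streptavidin agarose itself. Boiling then releases resin-bound and aptamer-bound protein together, hiding any specific binding.

- Screen supports with FGF1 alone before using more aptamer. The cause of the sticking is unclear, and it may vary with support, blocking and dose, so compare your resin with magnetic streptavidin beads, each blocked and unblocked. Block for an hour with 1 mg/mL BSA, include 0.05% Tween 20 throughout, and try 0.1 mg/mL tRNA as a competitor. Compare washes at 150, 300 and 500 mM NaCl, bearing in mind that salt may weaken aptamer binding too.

- Check that the band is FGF1, especially if you're using Coomassie or silver stain. Boiling releases streptavidin subunits at roughly 13 to 16 kDa, very close to FGF1, so boil some beads that have never seen protein and run them alongside your input. If the band appears without FGF1, detect with an FGF1 antibody and elute without boiling.

- FGF1 may also be aggregating and pelleting with the beads, since it is only marginally stable. A mock pull-down without beads will usually reveal this. Spin a fresh aliquot at top speed for ten minutes before use, and bind at 4°C. Avoid stabilising it with heparin, which may compete with the aptamer.

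For the next attempt, I'd use the cleanest support and blocking condition, with about 10 µL of settled beads (or equivalent magnetic bead capacity), 100 pmol of oligo and 50 to 100 nM FGF1, with detection by blot. Fold the aptamer in its original selection buffer, including any magnesium, and keep that magnesium in the washes. Check that the oligo disappears from the supernatant during loading, because background could be hiding failed capture.

Elute with a nuclease suited to your aptamer's chemistry, which favours release of aptamer-bound protein, then boil the beads separately to see what stayed stuck. The no-oligo lane should be much weaker than the aptamer lane, because subtraction is unreliable when background dominates. If it stays strong, avoid beads altogether with a gel shift or fluorescence anisotropy, keeping the scrambled control.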